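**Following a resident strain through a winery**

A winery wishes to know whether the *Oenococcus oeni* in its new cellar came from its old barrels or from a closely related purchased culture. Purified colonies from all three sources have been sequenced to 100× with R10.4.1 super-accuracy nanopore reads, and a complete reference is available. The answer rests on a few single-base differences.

Such differences come from a variant caller's reading of aligned sequences. Clair3 sometimes reads a true substitution as heterozygous, whereupon `--haploid_precise` omits it, potentially from every carrier. Revisiting reported sites therefore falls short, while allowing all heterozygous calls mostly adds noise.

Instead, take the union of filtered Clair3 and BCFtools sites, including repeats mapped uniquely at ordinary depth. Genotype every isolate there by clear majority on both strands, recording N otherwise. Mapping is the default, although assembly sometimes performs better, so validate against Illumina and examine marginal clusters in polished assemblies.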